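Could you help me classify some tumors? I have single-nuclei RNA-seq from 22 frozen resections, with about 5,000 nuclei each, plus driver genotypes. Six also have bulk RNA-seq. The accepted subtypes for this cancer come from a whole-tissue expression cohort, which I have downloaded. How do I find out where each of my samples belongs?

Most people would start by adding up all the nuclei to imitate whole tissue. However, the nuclei you recover need not match each cell type's share of bulk RNA, and abundant normal cells can drag a tumor toward the wrong subtype.

I would make your main profiles from neoplastic nuclei only. Pick them out using markers and inferred copy number, then sum their raw counts for each resection. Make all-nuclei sums as a side comparison.

Quantile-normalize each set to the cohort's log-scale values. For each gene, subtract your tumors' average departure from what the cohort predicts for their genotypes. Keep the cohort's clustering genes, center them the same way, project into its fixed embedding and take the subtype of nearby samples.

Where the versions conflict, prefer the neoplastic call and look at which normal cells were present. Labs have had mixed results with this, so see which version lands closer to its partner in your six pairs. Also read the subtype definitions, because classes resting mainly on immune or stromal genes may not survive the filtering.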